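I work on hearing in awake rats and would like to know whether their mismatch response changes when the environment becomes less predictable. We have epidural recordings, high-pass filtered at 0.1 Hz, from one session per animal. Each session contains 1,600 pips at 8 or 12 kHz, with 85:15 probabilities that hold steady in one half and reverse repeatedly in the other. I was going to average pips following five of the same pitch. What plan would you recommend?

Lower the required history to two identical pips in both halves. Count any pitch change after such a run as a deviant, and use each run's third pip as a standard.

Five would leave around 50 deviants per half, so residual drift could hide a modest context effect beneath an obvious overall mismatch. Two nearly doubles that count, trimming error by over a quarter.

This advice rests on limited human evidence. Prespecify two as primary, compare its estimate and confidence interval with those from five, and check that any effect survives matching run lengths across halves.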